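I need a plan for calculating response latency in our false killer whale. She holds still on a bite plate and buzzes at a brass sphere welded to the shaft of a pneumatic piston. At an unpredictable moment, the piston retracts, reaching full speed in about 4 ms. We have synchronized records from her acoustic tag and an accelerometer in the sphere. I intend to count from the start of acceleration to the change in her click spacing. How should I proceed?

Count from acceleration onset, as you intend. That choice causes trouble when a target is pulled by a slack line, because tightening and rotation reach the sensor well before the echo changes much. In such rigs, zero has to be read from the echo range trace. Your sphere is welded to its shaft and gets up to speed in a few milliseconds, so its distance from the stationary whale starts growing essentially when the sensor responds.

1. Mark time zero in each trial at the first accelerometer transient that stands clear of the resting noise. Keep trials in which she was already buzzing.

2. Detect her outgoing clicks in the tag audio, checking for missed clicks and for echoes counted as clicks. Subtract consecutive click times to obtain the inter-click intervals, and note when each buzz began.

3. Take the difference between each interval and the one before it. Divide the 500 ms on either side of zero into 50 ms bins, and calculate the proportion of differences in each bin that are positive.

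4. Work out what chance would give, since click spacing drifts during a buzz even without a stimulus. Draw 1,000 random pairings of trials. For each, apply one trial's delay from buzz start to time zero to the other trial's buzz, and recompute the proportions around that false zero.

5. Report latency as the first bin after the real zero that exceeds the chance distribution, using a threshold chosen beforehand. State that the resolution is 50 ms.

6. Quantify each retraction by removing gravity and computing root-mean-square acceleration over the 500 ms after onset. Give this alongside the latency, because stronger movements tend to bring large responses sooner, and your figure will describe abrupt withdrawals like these.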